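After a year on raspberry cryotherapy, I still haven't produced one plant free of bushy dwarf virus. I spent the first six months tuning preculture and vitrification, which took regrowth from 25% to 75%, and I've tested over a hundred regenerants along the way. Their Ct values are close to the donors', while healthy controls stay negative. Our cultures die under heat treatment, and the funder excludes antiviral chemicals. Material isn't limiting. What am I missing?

Your optimisation may have worked against you. Cryotherapy depends on killing infected cells, and raising regrowth to 75% probably preserved more of them. Bushy dwarf reaches all but the youngest meristem cells, and those unchanged Ct values fit infected tissue surviving.

I'd lengthen PVS2 exposure until only about 3 to 5% of frozen tips form shoots. Extreme solution stress plus freezing may kill the last infected cells, whereas shortening or moderately extending exposure tends to lower regrowth without clearing virus. Pilot two, three and four times your vitrification time, longer if needed, then narrow down in 15 minute steps, since regrowth can collapse suddenly. Freeze at least 200 tips at the chosen time. Keep every survivor separate and wait for the slow ones, which may have grown from the fewest cells. Judge treatments by clean plants per tip cut.

The odds are uncertain, because this is unproven in raspberry and freezing alone rarely clears this virus. If 30 to 50 survivors from the harshest treatments are all positive, stop. The most dependable route without antivirals is heat followed by cryo, so consider heating established potted plants, which often cope better than cultures. Ramp up towards 38°C days and 26°C nights for four to five weeks, then disinfect, excise and process the tips promptly at your usual PVS2 time. You only need living buds. Failing that, source certified stock, or screen seedlings if the exact genotype isn't essential.

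Retest negatives after several months in pots and again after dormancy, and remove their flower buds, since pollen can reinfect them.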